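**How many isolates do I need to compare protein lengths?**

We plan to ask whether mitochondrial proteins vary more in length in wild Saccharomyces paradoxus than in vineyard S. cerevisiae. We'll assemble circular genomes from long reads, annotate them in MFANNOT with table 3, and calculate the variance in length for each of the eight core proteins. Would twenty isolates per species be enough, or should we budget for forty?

**Best answer**

Before counting isolates, consider where those lengths come from. A program will decide where each gene begins, using a setting that you picked for how it reads the interior. When one option governs two jobs, being right for one is no guarantee for the other. If it admits a common pattern as a boundary, chance matches become boundaries, and replication repeats the error.

In MFANNOT, table 3 reads AUA as methionine and also permits it as a start, although AUA initiation hasn't been established in yeast mitochondria. Your AT-rich flanks are full of it, so many proteins will come out too long. Differences between isolates in noncoding DNA could then appear as variation in protein length, and forty isolates would only make you more confident of it.

Define the coordinates with table 4 (`-g 4`). It has the same stops and also reads UGA as tryptophan, so it won't break your genes. Discard that run's proteins, extract and join the exons, and translate them yourself with table 3, which both species use. Confirm that each core gene begins with AUG, and compare the N-termini with curated homologs. Do this for a few isolates of each species first, and base your sample size on the variation that remains.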